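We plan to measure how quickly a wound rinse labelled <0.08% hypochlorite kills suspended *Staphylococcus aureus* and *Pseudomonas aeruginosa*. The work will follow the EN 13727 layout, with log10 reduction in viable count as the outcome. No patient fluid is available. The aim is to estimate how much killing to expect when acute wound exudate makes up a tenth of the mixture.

Suspend the bacteria in peptone broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2) instead of standard diluent. Hold one volume with one volume of 3 g/L bovine albumin for two minutes, then add eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin. Neutralize and count at 1, 5 and 15 minutes.

This approximates equally diluted acute exudate. The standard clean load overstates killing by roughly 3–5 log10, while albumin plus erythrocytes understates it despite having exudate-like protein content. We will therefore base our estimate on the peptone condition.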